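A hasty analyst credits an entire chromatographic signal to one demethylated microcystin, and overestimates it. Isomers lacking a different methyl group share its mass, retention time and routinely monitored fragments. Only fragments that locate the missing group reveal the mixture.

Fungal extracts set a similar trap on chromatography plates, where another metabolite can keep pace with the hormone auxin. Colour and response to a precursor help expose it. In both cases, more than one substance can occupy the expected position.

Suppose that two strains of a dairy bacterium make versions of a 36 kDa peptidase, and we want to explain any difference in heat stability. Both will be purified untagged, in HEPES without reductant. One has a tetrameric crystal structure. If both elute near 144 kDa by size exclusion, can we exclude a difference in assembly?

We cannot. Elution volume corresponds to retention time or spot position, and another oligomer to the hidden compound. A hexamer can elute like the crystallographic tetramer, so two assemblies could be counted as one, and a real explanation discarded. Whether that happens in this pair has to be measured.

Align the sequences, because a single strain-specific cysteine can shift the assembly. Compare both proteins on reducing and non-reducing gels. Then weigh them by native mass spectrometry in volatile buffer at 0.5, 5 and 40 µM, cross-checking by mass photometry. If disulfides appear, repeat with DTT or a variant lacking the cysteine. Exclude assembly only if species and proportions agree under conditions matching the stability assay.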